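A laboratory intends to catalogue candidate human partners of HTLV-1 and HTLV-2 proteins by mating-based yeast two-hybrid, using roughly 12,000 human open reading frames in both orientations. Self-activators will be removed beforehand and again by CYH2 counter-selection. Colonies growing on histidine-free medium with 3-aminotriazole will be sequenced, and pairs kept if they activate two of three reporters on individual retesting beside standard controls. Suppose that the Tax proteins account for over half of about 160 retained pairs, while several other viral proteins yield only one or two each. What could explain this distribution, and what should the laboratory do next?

I'll start with the sizes. Over half of 160 is at least 80 pairs, or roughly 40 each if there are two Tax proteins. That is about 0.3% of the library per protein, which seems reasonable for a multifunctional regulator known to engage CREB, NF-κB signalling components and, for Tax-1, PDZ proteins. Shared partners and related protein families could add to the count.

Could Tax be lighting up reporters without binding? It is a transcriptional activator, and all the reporters depend on the same reconstituted transcription factor, so two positives aren't independent evidence of binding. But a self-activating bait would score with much of the library, giving thousands of hits where I see tens. Sporadic self-activators could give tens, but those are what CYH2 counter-selection and individual retesting remove. To erase a lead of 40 against one or two, about 95% of Tax pairs would have to be false. Some sticky or yeast-specific pairs probably survive, but that proportion is unlikely after these filters.

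I also wonder what the screen misses. A single two-hybrid screen recovers very roughly a fifth of true binary interactions, and this library covers only about 60% of human genes. A protein with ten partners could therefore yield just one. Membrane proteins, processed polyproteins and poorly folded fusions will fare worse than soluble Tax. That could exaggerate the gap considerably, and it means low counts don't establish that a protein has few partners.

My reading is that the Tax proteins are real interaction hubs, with their share probably inflated by easier detection. The laboratory should proceed with the catalogue and test a representative sample in a mammalian assay, such as split luciferase or MAPPIT, alongside known interacting and random pairs, since even true pairs will only partly confirm. It should also cross-test hits against both viruses' homologues before calling any virus-specific, then prioritise confirmed partners for functional work in T cells.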